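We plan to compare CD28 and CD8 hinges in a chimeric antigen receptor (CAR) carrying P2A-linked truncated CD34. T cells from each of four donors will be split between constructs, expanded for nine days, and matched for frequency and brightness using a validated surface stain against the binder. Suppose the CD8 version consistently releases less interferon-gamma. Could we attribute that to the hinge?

Most people would ask about donor variation, but every donor supplies both of your arms, so a paired analysis handles it.

Your vector also brings to mind experiments in which an easily seen companion is counted in place of the working molecule. Such counts run high whenever the companion is made and its partner fails to accumulate. P2A-linked CD34 can stain well with almost no CAR present, so matching on it can pass off an expression failure as a hinge effect. With an unstainable binder, an anti-CD3ζ blot would have to come first.

That mistake requires a stand-in, however, and your matching uses none. You are detecting the receptor itself, on the surface where it works, at similar levels in both arms. Go ahead without a blot, calculate effector-to-target ratios from binder-positive cells, and report a consistent difference as an effect of the hinge in this receptor and assay.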